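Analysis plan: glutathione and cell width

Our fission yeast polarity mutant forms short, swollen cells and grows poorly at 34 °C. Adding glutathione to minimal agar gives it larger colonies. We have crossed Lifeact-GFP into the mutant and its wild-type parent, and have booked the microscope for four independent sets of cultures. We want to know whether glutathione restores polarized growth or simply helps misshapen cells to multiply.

Lifeact can partly correct mutant shape, leaving little for glutathione to improve, so the tagged strains alone cannot answer this question.

The primary outcome will be septum width in calcofluor-stained, untagged cells. Septum curvature, number and brightness will be scored separately, and growth benefit confirmed in the imaging cultures.

Each replicate will contain eight conditions: both genotypes, with and without Lifeact, with and without glutathione. Rescue is untreated minus treated mean width. Masking is untagged rescue minus tagged rescue, reported with a 95% confidence interval across replicates. If Lifeact shifts the baseline or response, conclusions will rest on untagged cells and phalloidin staining.

Because breakdown may also conceal an effect, we will delete a glutathione-degrading dipeptidase and test growth across twofold dilutions. A higher required dose suggests nutrition, stronger rescue suggests intact glutathione, and no change is ambiguous. We will reimage at an effective dose, including untreated double mutants. Constituent amino acids and an importer deletion will check the interpretation.

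Evidence for masking comes from one mutant, so we treat it as a hypothesis.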